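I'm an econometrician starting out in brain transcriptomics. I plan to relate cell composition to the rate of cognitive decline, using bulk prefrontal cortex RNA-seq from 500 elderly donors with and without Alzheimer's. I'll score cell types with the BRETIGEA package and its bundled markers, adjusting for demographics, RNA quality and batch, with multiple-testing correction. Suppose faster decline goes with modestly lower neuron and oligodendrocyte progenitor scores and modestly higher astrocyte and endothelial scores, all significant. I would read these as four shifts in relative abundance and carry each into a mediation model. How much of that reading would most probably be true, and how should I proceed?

At first sight this looks like familiar pathology, with neurons lost and glial and vascular cells taking a larger share. Five hundred donors and multiple-testing correction make chance a small concern, and the adjustments address the obvious technical confounding.

But could a score fall while its cell type stays put? BRETIGEA summarizes the dominant shared variation among marker genes, which tracks abundance only when that cell type drives their bulk expression. Neurons and astrocytes contribute plenty of RNA and have distinctive markers, so I mostly trust those directions, although synaptic downregulation and astrocyte reactivity will contribute. Endothelial cells are scarce, but their markers are distinctive enough that a vascular signal should survive.

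Oligodendrocyte progenitors have neither advantage. They make up a few percent of cells, and many genes enriched in them are also expressed by neurons, astrocytes or mature oligodendrocytes. A gene can be highest per cell in progenitors while most of its bulk RNA comes from neurons. The progenitor score could then fall simply because neuronal expression falls, which fits the matching signs here. A large sample would make that artifact significant, and a mediation model could treat it as a separate pathway when it is really a second noisy proxy for the same latent variable.

I therefore expect roughly three of the four shifts to hold in direction, as mixtures of relative abundance and cell state. The progenitor decrease is more likely than not something other than cell loss, though I cannot establish that from these scores.

I would carry the neuron, astrocyte and endothelial scores into one joint, exploratory mediation model, since tissue sampled at death cannot establish temporal order. I would leave progenitors out unless their decline replicates in direct counts from single-nucleus data or histology.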